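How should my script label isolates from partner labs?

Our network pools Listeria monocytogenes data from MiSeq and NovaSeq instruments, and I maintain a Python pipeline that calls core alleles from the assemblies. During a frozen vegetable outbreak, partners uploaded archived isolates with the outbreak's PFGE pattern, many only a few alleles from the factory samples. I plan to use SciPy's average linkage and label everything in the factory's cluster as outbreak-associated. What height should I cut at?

There may be no height that works. Average linkage is UPGMA, which treats all branches as evolving at the same speed. If another producer harbors the same lineage, its isolate can be closer to typical factory isolates than a divergent real member is. It then merges first, and any cut that keeps the real member also keeps the outsider. Single linkage also merges on raw distance, so I wouldn't count on it as a fix.

Keep your assembly-based calls and compute each distance over loci called in both isolates. Add known unrelated PFGE matches and an outgroup, such as the same sequence type with another pattern. Replace the clustering with neighbor joining, available in scikit-bio, which allows rates to vary. Root on the outgroup, find the clade containing the factory isolates and linked cases, and label its members provisional.

Require whole-genome MLST or SNP agreement, plus epidemiological review, before any label becomes final, even at tiny distances. This approach has had limited validation, so check that your pipeline leaves the known unrelated isolates outside.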